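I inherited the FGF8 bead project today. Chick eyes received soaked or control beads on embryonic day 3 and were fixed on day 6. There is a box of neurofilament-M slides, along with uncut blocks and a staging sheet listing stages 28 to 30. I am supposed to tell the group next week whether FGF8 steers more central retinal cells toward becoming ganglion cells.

This is a question about fate, so I need a label that separates fates. Neurofilament-M cannot, because every neuronal lineage here switches it on briefly. Could I keep only the cells near the vitreous? No, amacrine and horizontal precursors go there too. The old slides can only tell me about young neurons collectively.

I will cut the blocks at 10 µm, always about 300 µm from the optic nerve head, and compare within stages, since labeling changes quickly during day 6.

My count will be Islet1-positive nuclei without Prox1, taken across the full thickness in thin confocal planes. That removes horizontal cells but leaves the earliest cholinergic amacrine cells. Their share may be small, but I do not know it, so I will co-stain for choline acetyltransferase and omit them.

FGF8 might shift developmental timing, so both groups need checks that Islet1 stays separate from AP2α and mostly matches Hu C/D. Without lineage tracing, I will call the numbers estimates. First I need to order the antibodies.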